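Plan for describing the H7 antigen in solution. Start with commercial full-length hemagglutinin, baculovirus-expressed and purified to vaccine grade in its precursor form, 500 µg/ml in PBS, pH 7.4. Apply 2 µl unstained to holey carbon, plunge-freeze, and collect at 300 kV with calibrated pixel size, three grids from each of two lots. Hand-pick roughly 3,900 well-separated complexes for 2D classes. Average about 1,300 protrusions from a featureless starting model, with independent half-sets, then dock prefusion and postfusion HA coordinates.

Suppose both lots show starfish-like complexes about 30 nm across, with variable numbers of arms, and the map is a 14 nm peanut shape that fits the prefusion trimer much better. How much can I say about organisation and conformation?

I'll start with whether the dimensions make sense. A prefusion HA ectodomain is roughly 13 to 14 nm long, with a bulky head and a narrower stem. Full-length HA also has hydrophobic membrane anchors, which cluster in aqueous buffer. Trimers pointing outward from such a cluster would give a starfish about 30 nm across, with no requirement for a fixed number of arms. The two observations fit together well.

Could I be averaging unlike particles? Contaminants would have to be abundant and resemble HA arms to determine the map, which is unlikely in vaccine-grade material giving the same appearance in two lots. Some cleaved HA could be present, but cleaved and uncleaved prefusion trimers have almost the same overall shape, and cleavage alone does not trigger refolding at pH 7.4. Even a mixture would leave my conformational reading intact.

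I also wonder how much the small, hand-picked set limits me. About 1,300 protrusions should give only a low-resolution envelope, but the prefusion peanut and the slender postfusion rod differ on a scale that such a map can distinguish. The featureless starting model means I haven't built in the answer. Picking could miss aggregates or a minority of refolded molecules, so it limits claims about proportions without undermining the dominant shape.

I would say that, in both lots, this H7 forms rosette-like complexes about 30 nm across, with variable numbers of trimers radiating from a centre, and that the averaged protrusions are predominantly in a prefusion-like conformation. Association through the membrane anchors is the natural interpretation, although the centre is not directly resolved. I would report the half-set resolution and both fits, and stop short of claiming that every trimer is prefusion or that the map establishes cleavage state or individual epitope integrity.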